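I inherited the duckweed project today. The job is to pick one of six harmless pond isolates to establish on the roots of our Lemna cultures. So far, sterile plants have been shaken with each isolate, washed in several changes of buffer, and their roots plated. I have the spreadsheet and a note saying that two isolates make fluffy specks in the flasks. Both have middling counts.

Those specks make me wonder what went out with the buffer. If these isolates coat roots loosely, the spreadsheet could be missing most of their cells. More washing would only penalize them further.

I need to see the loss, so I'll photograph spare plants in place and after two slow dips. That will be everyone's entire rinse.

I also need to know who reaches new plants. I'll colonize twelve per isolate for two days, dip them, and count six. Each remaining plant goes into fresh medium with a sterile companion and nothing else. I must keep their identities straight as they bud. After two days at roughly 90 rpm, I'll dip the companions and count their roots.

For both counts, I'll vortex with glass sand, check that clumps are gone, plate, and average log colony-forming units per millimeter. If the winners differ and shedding is heavy, I'll lean on the companion counts.

This reasoning rests on limited Bacillus evidence. Should my pictures show little loss, ordinary counts may do.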